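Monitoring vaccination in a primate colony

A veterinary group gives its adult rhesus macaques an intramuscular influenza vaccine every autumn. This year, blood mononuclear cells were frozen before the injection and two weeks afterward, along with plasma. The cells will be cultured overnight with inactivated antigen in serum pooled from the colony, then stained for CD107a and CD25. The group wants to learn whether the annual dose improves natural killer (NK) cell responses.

Serum from immune adults already contains anti-influenza IgG, which supports both markers at baseline. With serum held constant, vaccination may barely move either. Nor does CD25 report T cell help, since it depends on IgG and type I interferon but not detectably on IL-2.

To measure the antibody effect, culture the same baseline cells for six hours with split antigen and each animal's pre- or post-vaccination plasma. Compare CD107a, keeping vaccine types separate. Intramuscular vaccination can raise it.

To measure the cellular effect, pass half the serum pool through protein G and confirm roughly 95–98% depletion by influenza ELISA. Culture both visits for 18 hours in 10% intact or depleted serum. Read IFN-γ, which depends on IL-2 and survives depletion, and subtract antigen-free controls. Post-vaccination minus baseline within one medium estimates the cellular change. Stratify by cytomegalovirus status where possible, since seropositive people show little boost.

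This guidance comes from humans, and laboratories disagree, even on the direction of the plasma effect. Establish that direction in macaques, and verify that depletion lowers CD107a and CD25 while sparing IFN-γ.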